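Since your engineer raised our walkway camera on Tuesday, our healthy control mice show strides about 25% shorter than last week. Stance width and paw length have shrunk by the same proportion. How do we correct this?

The software is almost certainly still using the calibration from the old camera height, which shrinks every distance equally.

1. Secure the camera, check its focus and recalibrate, using a new experiment to protect the earlier data.
2. Image an object of known size on the glass to confirm the scale in both directions.
3. For runs since Tuesday, measure that object under the old calibration and divide its true length by the reported length. Multiply exported distances and speeds by this factor (about 1.33), and areas by its square (about 1.78). Timings and step sequences need no correction.

Print intensity and area can also shift with camera height, so compare those against last week's controls. If they still differ mid-study, have the original height restored and recalibrate.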